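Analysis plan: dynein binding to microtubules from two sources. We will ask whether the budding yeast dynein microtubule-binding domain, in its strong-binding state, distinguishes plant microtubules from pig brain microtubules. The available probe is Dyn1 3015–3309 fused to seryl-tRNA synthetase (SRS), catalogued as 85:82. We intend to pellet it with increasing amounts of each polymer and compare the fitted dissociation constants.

The probe will be replaced first. Despite its catalog name, 3015–3309 has four extra residues that align the stalk helices in the weak 89:82 register. On conventional microtubules it binds about ninefold more weakly than Dyn1 3097–3220 grafted onto SRS's own coiled coil. That factor may differ on plant microtubules, but we would still be starting from the wrong register. Any follow-up requiring the native stalk will use 3019–3309, cross-linked through K3077C/A3250C and kept free of reducing agents. Both dissociation constants will be measured with the graft.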